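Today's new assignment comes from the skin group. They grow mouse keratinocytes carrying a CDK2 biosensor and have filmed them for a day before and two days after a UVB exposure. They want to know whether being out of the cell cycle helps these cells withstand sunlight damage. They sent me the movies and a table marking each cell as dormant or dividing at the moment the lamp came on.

The table is only my starting point. UV damage can stop a dividing cell, and if stopping helps it live, its survival gets credited to the dividing column. Enough of those would hide a real benefit. What I know about this comes from a different epithelial line and other stresses, so my first job is to count how often it happens here.

I'll trace CDK2 activity through each family to the end, setting the low cutoff from unirradiated keratinocytes. That gives me families dormant from the outset, families that shut down after exposure, and families that never do. If the middle set is tiny, their table will serve. Otherwise each set gets its own survival curve and head count.

I mustn't mistake a dying cell's fading signal for dormancy, or forget that shutting down requires living a while. I'll repeat the comparison from a fixed hour after most shutdowns, using only cells alive then and their state at that hour.

I'll also request p21-deficient keratinocytes, confirm that they fail to go dormant, and compare them with wild type under UVB and sham exposure. A UV-specific deficit would strengthen the case, though it wouldn't prove it.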